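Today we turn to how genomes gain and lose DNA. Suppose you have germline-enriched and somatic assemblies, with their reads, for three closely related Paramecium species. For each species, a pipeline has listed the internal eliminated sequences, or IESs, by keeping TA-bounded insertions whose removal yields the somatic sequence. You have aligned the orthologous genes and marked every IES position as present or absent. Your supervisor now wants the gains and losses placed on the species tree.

Before you draw anything, ask what "absent" means in that table. Imagine that one species acquired a second IES three retained bases from an old one. Three bases cannot anchor an alignment, so the two appear as one insertion. The pipeline cuts from the first TA to the last, losing the spacer and a TA that the cell keeps. The product is wrong, and the insertion is dropped. Your tree now shows a loss where there was really a gain.

So repair each catalogue first. Rerun the single-deletion test over all equivalent gap placements, this time saving the failures. Separately, locate somatic positions where germline read alignments end unusually often. Leave TA out of that search, so that finding it at almost every site gives you a check. Cross the two lists, and for sites seen only in reads, recover the discarded insertion or assemble the region afresh.

Now comes the decisive move, which is to try two deletions on all these leftovers. Look for two TAs close together at the somatic junction, and seek that same arrangement, spacer included, inside the germline segment. Let the spacer range from one base to the distance at which your aligner reliably separates gaps. Each piece must be TA-bounded and reach the minimum size among your confident calls, roughly 26 base pairs counting one TA. Their lengths must total the net insertion, and removing both must give precisely the somatic sequence. Then count two elements, flagging ambiguous divisions.

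This procedure has not been benchmarked, and short matches come cheaply in AT-rich DNA. Demand reads spanning the spacer and outer junctions, and sequence some disputed loci from independently prepared DNA. Previously cloned IESs help you estimate sensitivity, though they may include no pairs. Nested elements need separate scoring, using excision intermediates or a line that retains the outer one.

Finally, update the table, mark unresolved sites as unknown, and fit your gains and losses.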